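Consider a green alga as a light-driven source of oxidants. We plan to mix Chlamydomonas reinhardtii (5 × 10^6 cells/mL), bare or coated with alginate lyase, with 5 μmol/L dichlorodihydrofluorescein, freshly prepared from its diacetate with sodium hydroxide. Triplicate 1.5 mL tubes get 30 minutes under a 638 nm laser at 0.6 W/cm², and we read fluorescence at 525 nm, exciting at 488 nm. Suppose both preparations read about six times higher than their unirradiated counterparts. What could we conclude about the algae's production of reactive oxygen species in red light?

The first concern is that light can oxidise this probe without any cells, because traces of its fluorescent product sensitise further oxidation. That requires absorption, however, and dichlorofluorescein absorbs near 500 nm and negligibly at 638 nm. Chlorophyll does absorb there, making the algae the plausible source of the photochemistry.

Warming and photosynthetic oxygen could also accelerate background oxidation. Yet even a 10°C rise would only roughly double a typical rate, so these are unlikely to explain a sixfold increase. An irradiated cell-free tube and a temperature-matched dark sample would help size the background.

The intensity limits how far the result extends. It corresponds to roughly 30,000 μmol photons/m²/s, about fifteen times the photosynthetically active flux of full sunlight. Photosynthesis will be saturated and photodamage is likely, which favours real oxidant production.

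The reasonable conclusion is that both preparations generate oxidants, very probably including reactive oxygen species, under this intense red illumination, and that the lyase coating does not evidently impair the response. The sixfold figure describes accumulated probe oxidation. It does not identify the species, give their production rate or predict the response to gentle red light.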